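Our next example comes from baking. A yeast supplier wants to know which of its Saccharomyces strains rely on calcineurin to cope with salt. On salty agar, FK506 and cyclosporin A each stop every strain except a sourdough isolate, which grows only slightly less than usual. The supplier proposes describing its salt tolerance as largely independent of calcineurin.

I would expect a knockout to suffer more. These drugs use different binding proteins, but both can leave calcineurin partly active in one isolate at doses that stop its relatives. Delete every copy of CNB1, which encodes the required regulatory subunit, twice independently in each background. Compare untreated mutants with treated and untreated parents, with and without salt. Then repeat in shaken broth, since a mutant's remaining advantage on agar can disappear there. I am extrapolating from limited evidence in another fungus, so let those comparisons decide the description.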